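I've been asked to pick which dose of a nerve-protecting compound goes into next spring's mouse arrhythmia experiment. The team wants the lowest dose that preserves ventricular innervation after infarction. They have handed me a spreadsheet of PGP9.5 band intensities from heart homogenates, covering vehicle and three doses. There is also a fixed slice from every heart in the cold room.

First I need to measure actual fibers in those slices. Cardiomyocytes seem to make most of the ventricle's PGP9.5 even before injury, and infarction raises their output. Ranking bands could therefore favor the dose with the most stressed muscle.

I'll stain comparable regions for PGP9.5 and troponin T, discard signal inside myocytes, and calculate fiber area over myocardial area per animal. I'll also check tyrosine hydroxylase for agreement and myocyte size for dilution by hypertrophy. Those densities will decide the dose. The spreadsheet tells me only how much PGP9.5 the whole tissue contained.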